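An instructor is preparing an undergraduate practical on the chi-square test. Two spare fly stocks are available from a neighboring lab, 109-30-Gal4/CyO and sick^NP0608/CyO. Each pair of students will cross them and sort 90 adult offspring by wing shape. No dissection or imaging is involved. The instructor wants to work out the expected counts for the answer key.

Most people would draw a Punnett square, strike out CyO/CyO, and write down 60 curly and 30 straight. That assumes the three remaining genotypes survive equally well.

Students count only survivors. Give each of the two curly genotypes a weight of 1, and give the straight genotype its relative viability, v. The straight fraction is then f = v/(2 + v), which equals one third when v = 1.

Here v is about zero. The driver 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so a fly inheriting both has two impaired copies. The key should predict about 90 curly flies and essentially no straight ones. An expected count of zero also makes the chi-square test unusable.

Rare survivors have not been excluded, so score a trial vial before class. Finding none among n adults puts their frequency below roughly 3/n with 95% confidence. For a workable exercise, cross either stock to wild-type flies and have students test a 1:1 ratio.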